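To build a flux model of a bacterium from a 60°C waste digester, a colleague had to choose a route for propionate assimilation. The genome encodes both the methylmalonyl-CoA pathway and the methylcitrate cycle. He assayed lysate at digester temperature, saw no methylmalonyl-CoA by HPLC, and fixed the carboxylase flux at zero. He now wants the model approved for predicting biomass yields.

A thioester peak records only the product that has survived until sampling. At 60°C, lysate may split methylmalonyl-CoA into CoA and methylmalonate almost as fast as it forms, and the acid is invisible at 260 nm. His constraint could therefore send all the propionate through the wrong pathway.

Before approval, he should rerun the assay with 40 mM NaH¹³CO₃ and measure that acid. He should stop portions at 0, 5 and 10 minutes, avoiding hot acid, then dry them and prepare MTBSTFA derivatives for GC-MS. At the retention time of authentic methylmalonate, resolved from succinate, the labeled signal is approximately area(290) − 0.24 × area(289). A rise that requires ATP and propionyl-CoA overturns the zero, although it supplies no rate without calibration.

Choosing the route also takes evidence from living cells. He should grow them with 10% uniformly ¹³C-labeled propionate and examine protein-derived alanine and aspartate. Abundant M+3 alanine favors methylcitrate, whereas mostly M+1 and M+2 in both fits carboxylation with extensive citric acid cycle turnover. Extract activities and comparative proteomics should confirm the choice, since encoded enzymes can go unused.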